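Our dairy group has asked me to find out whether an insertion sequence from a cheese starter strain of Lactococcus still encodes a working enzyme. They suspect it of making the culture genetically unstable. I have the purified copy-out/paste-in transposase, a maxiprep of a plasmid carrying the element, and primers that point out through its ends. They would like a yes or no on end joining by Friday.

A blank from the maxiprep would not justify a no. That DNA is mostly supercoiled, which can keep an active transposase from making detectable Figure-eight junctions, even when supercoiled targets help it integrate. I will cut the backbone once, sparing the ends and flanks, and only then add protein. Equal uncut plasmid goes in a second tube, to be cut after stopping, and both get the junction PCR. This behavior is known from ISCth4 and may not carry over to Lactococcus, so my two tubes will be the check.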